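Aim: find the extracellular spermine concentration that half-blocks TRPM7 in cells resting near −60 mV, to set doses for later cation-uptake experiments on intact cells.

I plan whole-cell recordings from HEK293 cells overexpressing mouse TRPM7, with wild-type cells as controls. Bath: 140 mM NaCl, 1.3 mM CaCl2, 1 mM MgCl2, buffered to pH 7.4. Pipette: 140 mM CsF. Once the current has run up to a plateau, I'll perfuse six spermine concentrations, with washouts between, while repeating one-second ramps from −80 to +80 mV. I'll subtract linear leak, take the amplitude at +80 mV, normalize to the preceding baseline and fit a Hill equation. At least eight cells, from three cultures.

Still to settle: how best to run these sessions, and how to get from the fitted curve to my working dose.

Measure block at −60 mV, because a fit at +80 mV won't give the working dose. Spermine is a positively charged pore blocker, drawn in at negative voltages and driven out at positive ones. The +80 mV curve would therefore overstate the concentration needed, or never reach half-block, and no fixed factor converts it.

Add steps to −60 mV, keeping calcium and magnesium at uptake-assay levels, since they compete with spermine. Inward current will be tiny, and linear leak subtraction could erase it, so define background by full TRPM7 inhibition at the end of each recording. Fit the corrected inward current. If it is too small to resolve, titrate spermine directly in the uptake assay.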